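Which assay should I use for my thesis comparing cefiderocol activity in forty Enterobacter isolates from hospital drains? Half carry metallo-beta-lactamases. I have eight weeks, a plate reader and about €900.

Use broth microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth. It's the reference method and gives you MICs to compare, whereas ordinary broth can overestimate them.

Order cefiderocol powder now, and price ready-made broth. To make your own, stir broth with Chelex 100 at 100 g/L following the current CLSI procedure, filter, restore calcium, magnesium and zinc, adjust to pH 7.3 and filter sterilise. The zinc matters because metallo-beta-lactamases need it. Use plasticware to avoid iron contamination.

Test 0.03 to 32 mg/L in 100 µL at 5 × 10⁵ CFU/mL, for 16 to 20 hours at 35°C. Include growth and sterility controls, and E. coli ATCC 25922, which should give 0.06 to 0.5 mg/L. Three independent runs need about 25 round-bottomed plates and should fit your budget. Read by eye using the EUCAST guide, with the plate reader as backup, because faint trailing growth can inflate MICs.

Allow two weeks to get the control in range, four for testing and two for analysis. Compare each isolate's median log2 MIC between groups with a Mann-Whitney test, noting that isolates from one drain may be clones.

If the broth isn't working by week three, switch to 30 µg discs on ordinary Mueller-Hinton agar and compare diameters. Discs can overstate resistance in metallo-beta-lactamase producers, which could exaggerate the difference between your groups, so confirm resistant or uncertain zones by microdilution or label them unconfirmed. Commercial microdilution kits are easier and would suit that check, but replicates on all forty would probably exceed €900.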